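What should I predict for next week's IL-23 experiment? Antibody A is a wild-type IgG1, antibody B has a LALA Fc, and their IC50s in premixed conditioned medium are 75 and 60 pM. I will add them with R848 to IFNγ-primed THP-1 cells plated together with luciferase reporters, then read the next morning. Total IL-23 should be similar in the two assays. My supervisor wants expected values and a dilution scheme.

Predict about 75 pM for A and roughly 600 pM for B, allowing 300-1,200 pM. Matching total IL-23 does not preserve potency, probably because antibody must now capture a continuous, locally concentrated supply. A compensates by binding CD64 at the source, and B cannot. Leaving B unchanged and crediting A with a gain could make both forecasts tenfold too low.

Prepare twelve points in threefold steps from 120 nM. Treat these thinly supported estimates as range-finding, and check them by dividing each fitted IC50 by its own premixed value.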